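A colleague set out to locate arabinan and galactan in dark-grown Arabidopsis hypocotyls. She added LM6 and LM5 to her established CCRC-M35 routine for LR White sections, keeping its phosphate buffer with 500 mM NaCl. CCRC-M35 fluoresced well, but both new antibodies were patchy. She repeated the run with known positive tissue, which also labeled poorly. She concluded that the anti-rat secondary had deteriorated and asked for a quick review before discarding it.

Her conclusion is premature, because the positive tissue went through the same high salt as the hypocotyls. LM antibodies can bind inconsistently at 500 mM NaCl. Since they come from rat and CCRC-M35 comes from mouse, salt sensitivity and a spoiled secondary predict the same pattern.

She should keep the vial and label replicate adjacent sections in 10 mM potassium phosphate, pH 7.2, with either 100 or 500 mM NaCl. The assigned buffer must cover all washes and the secondary dilution, and preferably the block and primary too. Lots, dilutions, incubation times and exposure should match. Each set needs the positive tissue, plus a no-primary control to reveal any added background.

If low salt restores specific labeling, she should repeat the LM work there and record the buffer, leaving her separate CCRC slides unchanged. If the positive tissue fails both ways, she should examine the secondary and primaries. Faint hypocotyls beside a bright low-salt control would indicate few accessible epitopes. Support for the change is limited to one laboratory's observation, and individual antibodies may be unaffected.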